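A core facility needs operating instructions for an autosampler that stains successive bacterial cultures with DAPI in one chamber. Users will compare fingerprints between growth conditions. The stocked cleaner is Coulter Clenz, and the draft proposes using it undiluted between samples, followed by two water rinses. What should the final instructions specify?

A blank following a sample of concentration S reads B = background + cS, so carryover is c = (B − background)/S.

Counts alone miss altered staining. On an OC-300, neat or 10% FlowClean slightly shifts live Kocuria rhizophila fingerprints despite rinsing, in my view through residual protease, whereas 1% does not. Clenz needs its own test.

Split one culture, measure background, and run several sample and blank pairs each with water, 1% FlowClean and neat Clenz. Specify 1% FlowClean in ultrapure water if it preserves water-only fingerprints with c near the lowest. Otherwise, specify the best-cleaning wash that preserves them.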